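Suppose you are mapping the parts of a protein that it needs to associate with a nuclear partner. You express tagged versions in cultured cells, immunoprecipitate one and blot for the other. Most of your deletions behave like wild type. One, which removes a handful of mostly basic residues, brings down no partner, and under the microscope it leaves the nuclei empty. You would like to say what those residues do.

You have two possible explanations. The proteins may just be in different compartments, or the motif may also support their association. To tell these apart, you must disturb the motif while leaving import working.

Importin gives you an opening. In the four-residue core of a classical monopartite nuclear localization signal, or NLS, it relies on the first, second and fourth residues. The third can vary. So step one is to line your motif up with that core and find the third residue. Other kinds of signal, including bipartite ones, need their tolerant positions established first.

Step two is to make two single substitutions there, one to alanine and one gentler. A nuclear paralog that associates poorly is a good source for the second residue. Neither construct gets an extra NLS.

Step three is to verify by imaging that each mutant is nuclear, then repeat the immunoprecipitation with wild type and the deletion in adjacent lanes. Loss of the partner despite nuclear residence points to a role beyond import. Retention shows only that those particular changes are tolerated.

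Step four, if you have that paralog, is to rewrite its NLS to match your motif, check that it hasn't moved, and look for increased association. Test all candidate sites. A gain strengthens the argument, but a failure could merely reflect obstruction by a folded domain.

Why not just put a viral NLS on the deletion? Because association can return even when the native motif matters for binding, and even when you place the new signal far away. Possibly one basic motif stands in for the other, though that is untested. An all-alanine replacement needs the same rescue and inherits the same doubt. With rescue alone, write that the binding role is unresolved.

We don't know how often rescue misleads, as the evidence is narrow, so let your own mutants inform you. Even they won't establish direct contact, exclude the flanks or show relevance in the organism.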